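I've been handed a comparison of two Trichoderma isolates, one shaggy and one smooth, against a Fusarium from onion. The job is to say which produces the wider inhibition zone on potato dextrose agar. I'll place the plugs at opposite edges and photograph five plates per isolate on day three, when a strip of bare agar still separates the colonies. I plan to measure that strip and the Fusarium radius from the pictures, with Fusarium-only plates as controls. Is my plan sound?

The difference in texture makes me think about what a camera can miss. Once Trichoderma has grown over a pathogen, a strain with thicker aerial growth can colonize more heavily while appearing to cover the same area. On some hosts it can also enter along the agar. If I were claiming equal colonization, I would need Trichoderma-specific qPCR on whole pathogen colonies.

At my time point, though, bare agar still separates the fungi. Neither isolate has reached the Fusarium, so there is no colonization to overlook. I'm being asked about a zone and about surface spread, and photographs are the right measure for both.

I'll keep plug size, spacing and incubation the same, and include a ruler in each image. Along the line between the plugs, I'll measure the width of the clear strip and the Fusarium radius. Inhibition of radial growth will be 100 × (control radius − paired radius) / control radius. The plan is sound, so I'll go ahead and compare the isolates from the replicate photographs.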